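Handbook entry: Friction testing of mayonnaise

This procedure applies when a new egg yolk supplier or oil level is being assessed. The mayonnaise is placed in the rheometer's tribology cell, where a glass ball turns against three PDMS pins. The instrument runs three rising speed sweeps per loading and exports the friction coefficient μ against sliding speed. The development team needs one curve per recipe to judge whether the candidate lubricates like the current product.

1. Build each recipe's curve from first sweeps only, averaging μ at each speed over several fresh aliquots. Sliding appears to merge oil droplets into a lasting film that lowers friction more in some recipes than others, so including later sweeps can make unlike products seem matched.

2. Keep resting time constant, and never run in with mayonnaise loaded, since that may break the emulsion before recording starts.

3. Report standard deviations across aliquots or batches, because sweeps of one loading are not independent.

4. Check unsmoothed first sweeps for a local dip, beyond which the material may already be altered.

5. Average sweeps two and three separately to assess shear stability. Calculate each aliquot's fall in peak friction from sweep one to three, (μ₁ − μ₃)/μ₁. A small fall, unchanged peak width and no dip suggest stability.

6. Check the cause, because the evidence comes mainly from model cheese spreads. If a stable Newtonian oil drifts similarly on fresh pins, condition and clean the pins before loading samples.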